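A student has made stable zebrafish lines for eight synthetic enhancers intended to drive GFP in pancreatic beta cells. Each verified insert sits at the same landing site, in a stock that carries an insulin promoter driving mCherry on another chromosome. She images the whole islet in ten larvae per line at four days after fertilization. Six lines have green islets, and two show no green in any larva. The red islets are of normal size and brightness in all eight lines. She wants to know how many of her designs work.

**Question 1. When would a lack of GFP be too little evidence to score a design as inactive, and does that apply here?**

It is too little when nothing shows that the target cells are present in the negative line itself. If that line has lost the cells, or they have changed identity, even a functional enhancer can look silent. Verified inserts, a common landing site and glowing sister lines cannot exclude this. One would then co-stain for an independent cell marker and call the line inconclusive if the marker were also missing.

Here, the mCherry label already settles the matter. It does not depend on the tested enhancers, and it shows a normal population of beta cells in the very larvae that lack GFP. The student can take her negatives at face value without an extra stain.

**Question 2. How should she score the images?**

She should first locate the islet by its position and red signal, then read both channels through its full depth in each larva. A positive line of the same age, imaged with the same settings, provides the reference. GFP within red cells makes a line active, while a normal red islet without GFP makes it inactive at this stage. She should record the number of larvae in each category for every line. This gives six active lines, two inactive lines and none left unresolved.

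**Question 3. What should she report?**

The success rate is the number of active lines divided by all lines tested, which is six of eight, or 75%. For each negative line she can write, "No GFP was detected in mCherry-positive beta cells in any of ten larvae at four days after fertilization." The age belongs in that sentence because these images cannot show whether the enhancer switches on later.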